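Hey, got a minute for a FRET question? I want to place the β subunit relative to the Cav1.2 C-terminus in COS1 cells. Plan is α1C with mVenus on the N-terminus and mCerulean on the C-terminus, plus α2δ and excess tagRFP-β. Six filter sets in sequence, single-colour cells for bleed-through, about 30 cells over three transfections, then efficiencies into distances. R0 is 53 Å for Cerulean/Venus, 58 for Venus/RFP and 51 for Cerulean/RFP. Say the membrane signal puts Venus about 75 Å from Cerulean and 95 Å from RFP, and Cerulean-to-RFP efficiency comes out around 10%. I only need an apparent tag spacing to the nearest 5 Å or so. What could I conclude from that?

With three fluorophores, I'd first work out how much energy could reach RFP by way of Venus. At 75 Å, Cerulean-to-Venus transfer is about 11%, and at 95 Å, Venus-to-RFP is about 5%. Multiplying those gives a relay of roughly 0.5%, a small part of your 10%. Taking 10% at face value, the distance is 51 × 9^(1/6), or about 74 Å, and subtracting the relay adds less than 1 Å. That's well inside the precision you need. So you can conclude that the tag on β lies an apparent 75 Å or so from the C-terminal Cerulean, closer than it is to the N-terminal Venus.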